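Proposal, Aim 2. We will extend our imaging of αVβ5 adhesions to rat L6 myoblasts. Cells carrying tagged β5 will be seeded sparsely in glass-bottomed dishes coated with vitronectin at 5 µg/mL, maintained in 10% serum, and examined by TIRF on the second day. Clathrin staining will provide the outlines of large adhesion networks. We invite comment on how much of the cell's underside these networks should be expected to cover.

Review. This aim moves from what a receptor recognizes to what a cell will have built by a particular date. Such inferences are insecure, because recognition carries no timetable, and an early sample can make a slow process look like an absent one.

My guide is the mouse line C2C12. On vitronectin it shows focal adhesions at one day, small reticular adhesions around four, and large networks by about ten. Should L6 follow suit, coverage on day two will be near zero, and the authors may report a species difference that doesn't exist. Their outlines could lower the figure further, since limited evidence suggests that only about a fifth of C2C12 network area carries clathrin.

I recommend adding thin fibrillar collagen I, brought to pH 7.4 on ice and polymerized for 30 minutes at 37 °C. It yields networks in serum-grown C2C12 within one to three days, although it isn't a classical αVβ5 ligand. With no known mechanism, transfer to L6 has to be checked by scoring the fraction of cells with networks on both coatings at 24, 48 and 72 hours. The authors should draw boundaries from β5 and stonin1, and report the clathrin-positive share of that area as a separate quantity.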